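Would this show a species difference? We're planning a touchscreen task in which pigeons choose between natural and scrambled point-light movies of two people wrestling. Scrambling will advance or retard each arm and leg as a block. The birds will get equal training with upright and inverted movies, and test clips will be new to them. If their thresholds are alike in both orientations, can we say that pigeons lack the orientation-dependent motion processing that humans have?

Rote memory is the first thing people suspect with pigeons, but novel test clips take care of that.

Notice instead that both the rewarded and unrewarded stimuli contain undamaged subunits. A perceptual system satisfied by those subunits would respond to either stimulus, and hampering it might make no difference to the choice.

Your subunits are limbs. Humans watching fights in short-lived dots also show essentially no inversion cost when limbs are shifted as blocks, probably because both versions strike them as people. Your supposed species difference could thus be exactly what a person would do. Whether birds respond to these schemes as we do is an open question, so equal thresholds alone would be ambiguous.

Add the condition that does produce a cost in humans, in which the joints of each limb are desynchronized and inversion roughly doubles the threshold. Reduce all figures to three limbs of three joints. Draw a single set of three time offsets per scrambled figure, and spread it over every limb's joints in a newly randomised order. Build the block version from the same set, so that total perturbation is equal, and give both the same viewing time, about 1.5 seconds.

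Pilot both versions on people with your own movies, then test the birds. You would have evidence for a species difference if within-limb scrambling produced a clear cost in people and a reliably smaller one in pigeons.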